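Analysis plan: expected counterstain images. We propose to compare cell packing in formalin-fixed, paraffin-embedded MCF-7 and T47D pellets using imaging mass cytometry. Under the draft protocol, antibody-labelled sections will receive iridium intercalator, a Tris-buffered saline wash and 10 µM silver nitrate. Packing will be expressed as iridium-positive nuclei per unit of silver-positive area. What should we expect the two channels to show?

We expect iridium to mark nuclei and silver to appear throughout cells, but we also expect flakes containing both metals. These could be scored as cellular area or as nuclei, compromising both terms of the ratio.

We will therefore amend the protocol to omit silver. Well-stained cytoplasmic and membrane channels will each be scaled to 0–1 over their 0.5th to 99.5th percentile range and averaged. After confirming that this composite covers each pellet, we will use it to measure area and will count nuclei from iridium.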